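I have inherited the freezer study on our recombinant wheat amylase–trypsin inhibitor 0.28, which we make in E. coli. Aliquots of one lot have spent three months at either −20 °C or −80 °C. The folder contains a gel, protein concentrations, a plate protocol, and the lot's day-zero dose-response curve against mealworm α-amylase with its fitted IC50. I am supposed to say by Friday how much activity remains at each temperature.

The day-zero IC50 settles my choice of assay, because it means this very lot inhibited this amylase when fresh. Without it I would hesitate. Recombinant members of this family can be inactive against both amylase and trypsin, as with CM3 from human cells and 0.19, CM1 and CM3 from Pichia, and then there is no starting activity to lose. Had I been given human-cell CM3, I would begin with α-glucosidase, its best-supported target on the little evidence available.

My lot already has a baseline, so I will follow the protocol in the folder. I will thaw aliquots from both freezers, recheck their concentrations, and preincubate dilution series with mealworm amylase. Enzyme activity, substrate, pH and timing must match day zero, since IC50 depends on them. After subtracting no-enzyme blanks, I will calculate I = 1 − (rate with inhibitor / rate with matched buffer) and fit the curves. Friday's figure for each freezer will be 100 × IC50(day zero) / IC50(stored).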